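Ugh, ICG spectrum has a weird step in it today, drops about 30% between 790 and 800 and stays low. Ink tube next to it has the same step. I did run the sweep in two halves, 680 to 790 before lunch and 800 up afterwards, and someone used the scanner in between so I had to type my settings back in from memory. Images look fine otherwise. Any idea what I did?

You most likely re-entered a lower gain or laser energy. The ink shares the step, so your ICG is fine, and 30% is almost exactly 3 dB in amplitude.

1. Compare the two files' metadata for gain, depth gain and laser power, then check that energy correction was on for both.
2. If those match, compare logged pulse energies. The laser may have been cold, or the fiber or probe moved over lunch.
3. Scan 780 to 810 nm in one go. If the step persists, suspect the laser or its energy calibration.

If it vanishes, rerun the full sweep and save a preset. If you can't rerun, scale the second half by the factor that makes the ink smooth, about 1.4, and report the correction.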